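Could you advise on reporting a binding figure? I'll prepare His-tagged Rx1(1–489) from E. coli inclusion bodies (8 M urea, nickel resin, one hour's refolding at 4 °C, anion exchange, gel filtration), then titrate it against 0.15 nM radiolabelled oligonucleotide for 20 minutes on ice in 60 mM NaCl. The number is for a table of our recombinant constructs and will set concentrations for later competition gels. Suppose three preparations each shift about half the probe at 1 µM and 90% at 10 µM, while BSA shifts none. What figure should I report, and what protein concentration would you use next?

A gel shift measures the fraction of probe that migrates slowly at a given concentration of total protein. At 0.15 nM, the probe is far too dilute to deplete micromolar protein, so the midpoint reflects binding strength and is not a stoichiometric endpoint. A simple binding curve with a midpoint of 1 µM predicts 91% bound at 10 µM, matching the observations.

One concern is that refolding may leave only part of the protein active. If a tenth were competent, the intrinsic dissociation constant would be nearer 100 nM. Dissociation in the gel could likewise make binding look weaker. These effects could be substantial for a thermodynamic claim, but the number will describe these preparations and set doses in the same assay, where both effects are already included. Agreement among three preparations shows that it is reproducible enough for that purpose.

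If Rx1 did not bind at all, the shift would have to come from aggregates or a bacterial DNA-binding protein, neither of which BSA excludes. A contaminant at 0.1% with nanomolar affinity could mimic the curve. However, it would need to survive inclusion-body isolation, denaturing nickel purification and two further columns, remaining active at a similar level each time, which is unlikely. Gel filtration removes large aggregates, and precipitation would tend to give an abrupt transition with label stuck in the wells, unlike this gradual rise.

The figure to report is an apparent Kd, or half-maximal binding concentration, of about 1 µM, based on total refolded protein. The table should specify the probe, 60 mM NaCl and 20 minutes on ice. For the competition gels, about 1 µM protein is appropriate, since a half-shifted probe gives a clear signal that responds readily to competitor. Using 10 µM would require more competitor and blunt the comparison.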